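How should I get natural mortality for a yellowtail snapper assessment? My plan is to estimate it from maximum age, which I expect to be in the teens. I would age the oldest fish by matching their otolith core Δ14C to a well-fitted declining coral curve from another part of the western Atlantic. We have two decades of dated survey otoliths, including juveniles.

People usually feed the matched ages straight into a mortality formula, but a curve lying above local fish shortens those ages and inflates mortality, however well it fits.

Check yours with 8 to 10 survey samples, both age-0 otoliths and adult edges, covering the relevant birth years and dated to mid-formation. Average curve minus sample Δ14C, then divide that mean and its confidence limits by the absolute slope to get the years lost. If that is within about one, with no trend, go ahead and calculate mortality. If not, my first bet would be a local known-age curve, and I'd hold the estimate until I had tried it.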